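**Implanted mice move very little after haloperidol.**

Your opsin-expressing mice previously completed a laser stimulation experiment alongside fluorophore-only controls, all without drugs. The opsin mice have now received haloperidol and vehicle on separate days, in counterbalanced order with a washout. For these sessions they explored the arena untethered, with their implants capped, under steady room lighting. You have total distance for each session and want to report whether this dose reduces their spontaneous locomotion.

**Check:** Establish whether stimulation light and drug ever coincided. When they do, the drug can change the reaction to light itself, and claiming a surviving optogenetic effect requires opsin-free animals given both. Your implants were capped and the lighting was constant, so no such reaction enters these measurements.

**Action:** Proceed with the usual paired analysis. Subtract each mouse's vehicle distance from its haloperidol distance, and report the mean with a confidence interval. Reduced movement is expected with haloperidol, and this question does not require dosing the fluorophore group.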